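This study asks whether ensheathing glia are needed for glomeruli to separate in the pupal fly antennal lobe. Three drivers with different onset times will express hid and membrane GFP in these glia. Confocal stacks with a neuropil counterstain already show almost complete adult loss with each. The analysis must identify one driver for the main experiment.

Drivers will be ranked by loss during glomerular separation, because matching adult results can conceal very different histories. Pupal neurons can retain about half their membrane signal two days after a hid driver starts. That guide is tentative, and glia may clear faster.

We will therefore sample the beginning, middle and end of separation, including a driver active at least 36 hours earlier. Using matched regions, depths and stages, we will compute R = mean GFP / mean counterstain and loss = 1 − mean R(ablated) / mean R(control). We will adopt the driver leaving least signal while preserving overall lobe structure.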